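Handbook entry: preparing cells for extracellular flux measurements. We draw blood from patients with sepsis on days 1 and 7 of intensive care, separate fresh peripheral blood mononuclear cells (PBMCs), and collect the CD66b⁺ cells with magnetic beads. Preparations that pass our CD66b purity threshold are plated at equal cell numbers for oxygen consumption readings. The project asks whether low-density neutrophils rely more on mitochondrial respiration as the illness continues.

1. **Plot CD66b against CD14 for every preparation you plate.** In sepsis, the beads can retain CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high CD14⁻CD15⁺ granulocytic cells. Both pass the purity threshold. Monocytes use mitochondrial respiration more than mature neutrophils do, so a changing mixture could look like changing neutrophil metabolism.

2. **Stain aliquots from before and after selection.** Use a viability dye, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. The pair shows what the beads enriched. Treat CD15 as supporting evidence, because it can resolve these populations poorly in sepsis.

3. **Gate live singlets with scatter limits that include monocytes.** A tight granulocyte gate hides cells that still go into the well.

4. **Set positivity with fluorescence-minus-one controls.** These define background only, so place the low/high boundary between the populations you observe. Record both percentages for each patient and day.

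5. **Purify further for neutrophil-specific readings.** Sort CD66b-high CD14⁻ cells, or deplete CD14⁺ cells before selection and restain the product. The analyzer sums the whole well and cannot tell you which cells used the oxygen.

6. **Label mixtures by their contents.** Write "CD66b⁺ cells enriched from PBMCs" with the granulocytic and monocytic percentages, and check whether the day effect survives adjustment for composition. Describe unstained preparations as possibly containing both.

7. **Keep phenotype separate from function.** The granulocytic cells resemble polymorphonuclear myeloid-derived suppressor cells (PMN-MDSCs), and the monocytic cells resemble M-MDSCs if HLA-DR is low. Using either name without qualification requires showing that the subset suppresses T cells.

Evidence for this mixture is limited, and its frequency and mechanism are unknown. Our own stains must tell us how much it matters with our kit. If double-positive events appear, image some to check for monocytes stuck to neutrophils.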